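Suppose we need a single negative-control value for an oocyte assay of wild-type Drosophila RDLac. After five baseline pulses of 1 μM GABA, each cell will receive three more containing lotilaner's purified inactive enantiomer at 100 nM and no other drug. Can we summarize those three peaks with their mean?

Write each peak as B × (1 + e) plus noise, where B is the fifth baseline peak and e is that pulse's fractional drug effect. Averaging and dividing by B estimates 1 plus the mean of e.

This misleads when e changes sign, as with active lotilaner, where it is roughly +0.3 initially and −0.3 next. Here the compound is the inactive enantiomer, which produces no comparable overshoot, so averaging hides no such reversal. Take the three-peak mean, and accept the control if it averages within about 10% of baseline across cells.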